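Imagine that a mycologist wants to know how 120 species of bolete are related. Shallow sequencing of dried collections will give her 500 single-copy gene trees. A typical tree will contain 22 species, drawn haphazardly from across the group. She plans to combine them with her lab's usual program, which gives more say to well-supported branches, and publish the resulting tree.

Each gene lacks about 82% of the species, in scattered positions.

**Why does that matter?** In simulations, hybrid weighted ASTRAL beats ASTRAL-III with 20–60% randomly absent but trails it at 80%. The reason is unknown.

**Would ASTRAL-III alone suffice?** No, it can become unreliable on extremely sparse genes. She should also run Asteroid and unweighted ASTER.

**Which tree should she publish?** If all three agree, she publishes that one. Otherwise, she reruns ASTRAL-III with Asteroid's splits added, takes the rerun if its quartet score improves, and flags surviving disagreements as uncertain.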